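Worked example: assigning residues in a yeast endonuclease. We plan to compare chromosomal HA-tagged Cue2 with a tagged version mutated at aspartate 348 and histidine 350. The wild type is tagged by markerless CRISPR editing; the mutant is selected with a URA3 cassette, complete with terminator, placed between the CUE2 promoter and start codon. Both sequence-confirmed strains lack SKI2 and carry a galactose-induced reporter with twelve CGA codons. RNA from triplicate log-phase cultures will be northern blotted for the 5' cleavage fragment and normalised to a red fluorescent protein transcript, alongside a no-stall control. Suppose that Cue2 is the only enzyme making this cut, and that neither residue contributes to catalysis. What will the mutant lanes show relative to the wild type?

The URA3 cassette sits between the CUE2 promoter and its start codon, and only in the mutant. Transcription from that promoter will run into the cassette and stop at its terminator, leaving the coding sequence with no promoter of its own. One might wonder whether the substitutions destabilise Cue2, but the protein will hardly be made in the first place. This strain is effectively a null, however correct its sequence.

Because Cue2 alone makes the cut, the mutant lanes will show little or no 5' fragment, while the wild type shows a clear band, stabilised by the absence of Ski2. The no-stall control will lack the fragment. All three replicates will agree, and normalisation will not remove the difference, so two dispensable residues will look essential for catalysis.

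An anti-HA western blot would reveal the missing protein. Rebuild the mutant by markerless editing, or excise the cassette cleanly, and confirm that Cue2 levels match. Provided the mutant protein folds and accumulates normally, cleavage should then resemble that in the wild type.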